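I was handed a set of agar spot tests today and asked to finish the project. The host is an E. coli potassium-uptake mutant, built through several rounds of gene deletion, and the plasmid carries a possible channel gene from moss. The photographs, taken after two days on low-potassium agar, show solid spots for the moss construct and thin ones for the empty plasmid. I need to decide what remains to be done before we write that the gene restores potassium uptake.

A thin spot can mean that cells failed to grow or that they grew and were killed, and the empty plasmid can itself be the cause of death. In E. coli GR536, intact pBAD30 encourages a resident ϕ80 prophage to lyse the host. Interrupting the cloning site eases this, so an irrelevant insert can look useful. That is only one host and vector, with no known mechanism, but my photographs cannot exclude something similar.

My priority is therefore more reference strains. Alongside the existing pair, I need the untransformed mutant, the vector with an unrelated insert, and ideally a disabled channel. If everything except empty vector grows alike, our rescue is probably false. Respotting the original pair would never tell me that.

I also need to see the first hours, before survivors cover up any losses. I will grow all the strains in liquid, record OD600 every six minutes, and look for pauses or drops under about 0.25. I will keep the axis linear, since a log scale can disguise them. A duplicate set gets plentiful potassium, because a crash there would be hard to blame on starvation.

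Around any pause, I will plate for viable cells and spin down samples. Tenfold dilutions of the supernatants go onto soft agar seeded with a sensitive strain. Multiplying plaques by fold dilution and dividing by millilitres spotted gives the titre. I will include healthy-looking cultures, which can also shed plenty of phage. No plaques on a matched ΔfhuA lawn would fit ϕ80, and sequencing our host could confirm it.

Should the control fail, I will switch to the disabled channel and remove any FRT-flanked resistance cassettes with FLP, which lessens lysis in GR536. Any prophage will still be there, so the replacement must grow like untransformed cells, with no early crash.

Then I can repeat the spots. I will write "complements" only if the moss gene beats sound controls specifically on low potassium, and "transports" only after an uptake assay.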